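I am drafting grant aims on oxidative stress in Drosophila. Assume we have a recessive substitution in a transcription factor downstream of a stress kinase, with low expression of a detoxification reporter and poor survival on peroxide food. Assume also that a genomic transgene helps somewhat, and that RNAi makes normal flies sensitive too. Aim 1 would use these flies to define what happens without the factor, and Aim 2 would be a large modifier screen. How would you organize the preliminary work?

Start by expressing the RNAi in the mutant flies. Both aims assume that the protein is inactive, and your evidence would also fit one that actively suppresses its targets. In worms, atf-7 P58S is recessive, partly rescuable and resembles RNAi in survival assays, yet it is a gain of function. My bet is that the worm protein escapes a phosphorylation that would turn it from repressor into activator. For your flies, a cheap cross will show whether there is anything similar to pursue.

1. Prepare mutant and wild-type flies, each with the hairpin or an empty-vector control, keeping the driver and background matched.

2. Score the reporter and peroxide survival separately. Reporter recovery in the mutant means that its product causes the defect. Do not demand full survival, since knockdown would make even your normal flies sensitive. If nothing moves, measure depletion before interpreting the result.

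3. Obtain two independent nulls. Compare missense homozygotes and missense/null flies with null homozygotes, alongside wild type and each allele over wild type. Merely losing activity should not make a fly worse off than having no protein.

4. Measure endogenous detoxification transcripts in nulls and wild type on both plain and peroxide food. Failed induction establishes a positive role. Normal levels on plain food leave room for a repressive role as well.

5. Test that role by combining the factor null with a null in the kinase. If the kinase null has low basal expression and removing the factor restores it, the factor represses. Put the wild-type gene back to confirm that expression falls again.

If verified knockdown gives no reversion and the allele is no worse than the nulls, keep Aim 1 as drafted. If it reverts, build Aim 1 around the nulls. Hold off committing to the screen until you have the knockdown result.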